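Anything fused to a protein can alter the contacts it makes, and the alteration may surface only when something else is changed.

A plant kinase, for example, works with either of two purification tags, MBP or GST. Give it one mild substitution, and it remains active with MBP but is nearly dead with GST. Possibly MBP steadies the mutant, or pairing between GST molecules worsens its defect.

Likewise, an overproduced mutant kinase fused to green fluorescent protein (GFP) gathers at the tips of cilia, while the normal fusion does not. With a red tag the accumulation vanishes, possibly because it depended on GFP sticking to itself. In both cases, a well-behaved control fails to vouch for the tagged mutant.

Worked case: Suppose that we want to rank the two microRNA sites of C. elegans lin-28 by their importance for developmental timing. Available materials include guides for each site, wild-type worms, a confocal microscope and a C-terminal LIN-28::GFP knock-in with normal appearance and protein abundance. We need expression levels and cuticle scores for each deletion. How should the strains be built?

Building everything in the knock-in would again stack a mutation on a tag, with only the unmutated fusion as a guarantee. The site deletions correspond to the kinase mutations, although they change the protein's quantity and leave its sequence alone. The kinases cannot tell us the direction of error. For LIN-28, it is known: GFP reduces activity, so even a roughly fourfold excess causes no evident defect. Both sites would be ranked as unimportant.

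Since an apparently harmless tag can conceal an overexpression phenotype, and no substitute tag is known to avoid this, the comparison needs untagged protein. Make the single and double deletions by injecting each background. Obtain expression from tagged lines and timing scores from untagged ones, each against its own parent. Single deletions look normal even without GFP, so test them in untagged animals lacking the parallel repressor lep-5, against the lep-5 mutant alone, expecting similarly severe defects from either deletion rather than a clear ranking.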